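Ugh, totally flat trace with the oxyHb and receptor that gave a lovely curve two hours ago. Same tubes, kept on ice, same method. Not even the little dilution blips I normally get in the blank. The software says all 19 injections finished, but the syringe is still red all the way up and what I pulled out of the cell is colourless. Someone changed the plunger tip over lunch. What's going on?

Your haemoglobin almost certainly never left the syringe. Nineteen injections would have turned the cell pink, and the software only counts motor movements. Suspect the tip change:

- Most likely, the plunger wasn't recoupled to the drive or the syringe isn't fully seated. Reassemble and rehome it.
- The tip may be loose, damaged or the wrong size, letting liquid slip past. Refit or replace it.

Recover the haemoglobin onto ice, load water and watch a manual dispense outside the cell. A stationary plunger means coupling, while movement without droplets means a bad seal. If it strains, stop and check for a blocked needle. Failing that, try a spare syringe or call service.

Once droplets appear, run water into water, then repeat, preferably with fresh receptor, since recovered sample gets diluted.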